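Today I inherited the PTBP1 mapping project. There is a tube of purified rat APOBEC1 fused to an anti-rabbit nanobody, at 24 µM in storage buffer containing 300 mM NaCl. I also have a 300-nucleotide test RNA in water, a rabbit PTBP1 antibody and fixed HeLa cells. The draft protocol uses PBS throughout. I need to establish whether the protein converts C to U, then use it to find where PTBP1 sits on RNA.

I should change the editing buffer first. PBS looks harmless, but this purified enzyme can give blank Sanger traces at just 75 mM NaCl, or at 25 °C. Following the draft could make me discard good protein. Those limits rest on one construct and other labs' results are mixed, so I will check ours.

1. I will prepare 20 mM Tris pH 7.5 with 5 mM DTT and RNase inhibitor, aiming for about 20 mM final NaCl.
2. I must count carried-in salt as stock concentration × added volume / reaction volume. Adding 1 µL of protein to make 20 µL gives 1.2 µM enzyme and 15 mM NaCl, leaving only 5 mM to add.
3. I will incubate this with 0.1 µM RNA for 16 hours at 37 °C, alongside a no-enzyme tube and reactions at 50, 75 and 150 mM NaCl.
4. After RT-PCR and Sanger sequencing, I will calculate T/(C+T) from sense-strand peak heights, especially at unpaired cytosines following A or U. About a quarter edited counts as success, while anything below 5–10% disappears into noise. If everything is blank, I will recheck salt and temperature before blaming protein or primers.

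On the cells, the inhibition becomes a reversible off switch.

5. After the primary antibody, I will bind the fusion and wash away the excess in PBS on ice, which suppresses premature editing. I will titrate around 1 µg/mL, because too much and too little both reduce specificity.
6. I will rinse twice in cold low-salt buffer, then leave the cells in it overnight at 37 °C before extracting and sequencing RNA.
7. Background will be substantial, so I will keep clusters shared by three replicates and subtract those in buffer-only controls.
8. Finally, I will confirm that pyrimidine-rich PTBP1 motifs are enriched relative to cells given no primary antibody.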